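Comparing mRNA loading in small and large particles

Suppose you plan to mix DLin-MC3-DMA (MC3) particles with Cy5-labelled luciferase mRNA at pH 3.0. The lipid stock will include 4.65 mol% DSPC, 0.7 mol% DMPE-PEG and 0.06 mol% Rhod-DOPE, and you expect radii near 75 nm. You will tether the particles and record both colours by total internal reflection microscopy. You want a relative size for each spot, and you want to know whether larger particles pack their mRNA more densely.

Treat rhodamine brightness as a measure of volume. A labelled phospholipid might be expected to join DSPC in the shell, but in these particles premixed Rhod-DOPE fluorescence grows roughly with radius cubed, just as Cy5-mRNA fluorescence does. The dye is probably distributed through the interior. Taking a square root, as for a surface label, makes a twofold radius difference look nearly threefold.

1. Measure each spot above background in both channels. Correct for bleed-through and for decay of the evanescent field.

2. Count cargo-poor spots separately. Up to about a tenth of particles, at all sizes, have very little Cy5 and only somewhat reduced rhodamine, so rhodamine alone does not demonstrate loading.

3. For the remaining spots, calculate relative radius as (I/I_ref)^(1/3), where I is rhodamine intensity and I_ref is its median. A spot eight times as bright as another has twice its radius.

4. Divide Cy5 by rhodamine to obtain relative cargo per unit volume. Expect this to be nearly independent of size. The surface model wrongly predicts that it doubles with radius, and would make a flat ratio look like poor packing in large particles.

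5. Plot log rhodamine vertically against log Cy5. With uniform loading, expect a slope near 1, whereas a surface label gives about 2/3.

6. If you need independent radii, record scattering from tethered particles across 0–30% w/v iodixanol, normalize to silica beads of 75 nm radius, and fit a Rayleigh–Gans–Debye model. Do not assume the brightness scaling above 115 nm radius.

7. If you also need area, formulate with 0.35 mol% Atto-488-DMPE-PEG and 0.35 mol% unlabelled DMPE-PEG. That signal grows roughly with radius squared.

For the loading comparison, plot Cy5/rhodamine against the cube root of rhodamine brightness.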